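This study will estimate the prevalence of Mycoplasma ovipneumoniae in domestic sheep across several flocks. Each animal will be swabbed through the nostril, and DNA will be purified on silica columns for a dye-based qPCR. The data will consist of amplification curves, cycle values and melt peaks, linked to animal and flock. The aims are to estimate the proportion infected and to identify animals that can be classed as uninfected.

**Rationale.** Column extracts from sheep swabs can inhibit this type of test, so that undiluted nasal DNA misses most infections. This is known for QIAamp DNA Mini extracts with one SsoFast EvaGreen assay, and will be checked in our system. Whether background DNA or other swab or reagent material is responsible remains unsettled.

**Sampling.** A long cotton swab will be advanced about 5 cm past nasal depth into the nasopharynx, which yields more positives and generally less inhibition. Animals with only nasal samples will be reported separately.

**Primary outcome.** Every extract will be tested undiluted and at 1:10 in PCR-grade water, at 2 µl per 20 µl reaction. Amplification with the correct melt peak in either well will count as positive.

**Negative results.** An affected assay can still miss about a quarter of infections from nasopharyngeal swabs, and most from nasal swabs. Negative nasopharyngeal extracts will therefore undergo conventional 16S or nested rpoB PCR. Products will be sequenced, since a related mycoplasma can give false 16S positives.

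**System check.** About ten extracts, including dirty negatives, will be run at both concentrations with a no-template control. Additional wells of each negative, and clean buffer, will receive about 100 target copies. Uninhibited positives should appear about 3.3 cycles later when diluted. A much smaller shift, repeatable dilution-only positives, or a lost or clearly delayed spike will be taken as evidence of inhibition, without identifying its source.

If dilution restores the spike, both wells will be retained and the diluted one used for quantification. If it does not, we will dilute further, re-extract or change assay. Undiluted testing alone will be adopted only if shifts are normal, spiked negatives match buffer and dilution rescues nothing.

**Reporting.** Prevalence will be calculated as animals positive by qPCR or sequence-confirmed PCR, divided by animals tested. No animal will be classed as uninfected on qPCR alone.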